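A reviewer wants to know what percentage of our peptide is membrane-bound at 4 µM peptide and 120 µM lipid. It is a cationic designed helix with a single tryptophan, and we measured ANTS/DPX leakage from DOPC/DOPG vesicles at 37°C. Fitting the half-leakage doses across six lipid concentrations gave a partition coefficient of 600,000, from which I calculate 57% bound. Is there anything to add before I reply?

Yes, add a direct measurement. A leakage-derived coefficient is only apparent, regardless of fit quality, and may be several times what tryptophan fluorescence gives. If yours were 150,000, the answer would be 25%. That is only an illustration, as the evidence is too sparse to justify rescaling.

Incubate 4 µM peptide with 120 µM dye-free lipid under your assay's conditions. Measure exactly there, because partitioning can vary non-monotonically with either concentration. Take a full spectrum while stirring, exciting at 280 nm, and remove the vesicle background. Also scan 4 µM peptide in buffer.

Fit the buffer spectrum to a log-normal band. Keeping its position and width, refit its amplitude in the vesicle sample alongside a second, fully adjustable log-normal band. The fraction free is the first band's amplitude divided by its amplitude in buffer. One minus that ratio is the fraction bound.

Make sure that this lies between zero and one, the second band is blue-shifted, and dynamic light scattering shows no aggregation. Send that percentage, and label 600,000 as apparent.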